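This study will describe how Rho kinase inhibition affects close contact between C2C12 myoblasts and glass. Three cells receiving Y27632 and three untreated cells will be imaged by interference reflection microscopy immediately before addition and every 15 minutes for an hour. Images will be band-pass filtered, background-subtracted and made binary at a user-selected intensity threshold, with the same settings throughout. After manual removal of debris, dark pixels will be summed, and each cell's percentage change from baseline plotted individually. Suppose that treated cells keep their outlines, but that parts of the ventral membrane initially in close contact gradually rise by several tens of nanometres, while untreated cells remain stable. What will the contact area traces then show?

The threshold is chosen by hand, and it decides which grey pixels count as contact, so a different choice would give a somewhat different percentage change. To alter the conclusion, however, it would have to vary between frames or groups, or the brightening would have to be too slight to carry pixels across it. Here the settings are fixed, each cell is compared with its own baseline, and the optical change is large. With visible light, reflected intensity climbs from its darkest near the glass to its first maximum at a gap of roughly 100 nm. A rise of several tens of nanometres covers a substantial part of that range, so any threshold that sensibly picks out the dark contacts at baseline will lose pixels as those regions lift.

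The three treated traces will therefore fall progressively below baseline over the hour, while the three untreated traces will stay near zero, with small fluctuations. Patches that began close to the cutoff will drop out first, and the darkest will follow if they rise far enough. The size and timing of the decline will vary among cells with how much membrane lifts, and the percentages will be reported alongside the threshold used.

Because the outlines are unchanged, the decline will be read as a loss of close contact beneath cells that remain spread after Y27632 treatment.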